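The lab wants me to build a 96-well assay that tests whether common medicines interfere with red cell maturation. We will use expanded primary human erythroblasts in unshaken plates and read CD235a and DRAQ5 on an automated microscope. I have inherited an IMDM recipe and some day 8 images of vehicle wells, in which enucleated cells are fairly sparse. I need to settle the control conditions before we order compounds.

I should build the assay in human plasma-like medium (HPLM), adding 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL EPO. Keeping IMDM and tuning its additives would probably leave my controls limited by the base, a problem that even 10% plasma fails to fix. Switching could lift day 8 enucleation from around a quarter to over half, with more cells to image and more room to detect inhibition.

That expectation has only one laboratory behind it, so my first plate will carry three donors in both media, with supplements, seeding and feeding held constant. I will change the medium on days 3 and 6, keeping serum and transferrin in, and image on day 8.

My pipeline must call CD235a-positive, DRAQ5-negative cells enucleated and discard extruded nuclei below about 7 µm. Cytospins will check those calls. I will then lock in the base that maximizes viable cells × enucleated fraction ÷ cells seeded. If anyone later substitutes an immortalized line, I must repeat the comparison, because the benefit there is unproven.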